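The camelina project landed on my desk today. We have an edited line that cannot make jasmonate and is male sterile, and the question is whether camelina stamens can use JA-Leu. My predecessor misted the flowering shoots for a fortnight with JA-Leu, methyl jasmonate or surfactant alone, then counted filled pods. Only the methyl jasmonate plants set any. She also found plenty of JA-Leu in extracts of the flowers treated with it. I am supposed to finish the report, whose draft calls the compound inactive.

Would this procedure have recognized an active conjugate? Nothing here tells me so. In jasmonate-deficient Arabidopsis, methyl jasmonate sprays work well, the free acid works badly, and JA-Ile itself gives almost no seed. The likely explanation is poor access to anthers while the buds are still shut. That is an inference from little evidence, and camelina could differ, so I need to check it directly.

Her extracts cannot settle this. Material on sepals and petals gets ground up with everything else, whether or not the anthers received any in time.

I will mist at least six plants each with 500 µM JA-Ile, 440 µM methyl jasmonate or the 0.1% Tween-20 carrier, daily for fourteen days, keeping the volatile ester in another room. I will score both plants responding and pods per plant, ignoring one-off pods.

If JA-Ile fails, I will try placing it inside young buds, with no guarantee of success. Only a route that repeatedly works for JA-Ile is worth using to retest JA-Leu beside those controls. Meanwhile, I am changing "inactive" to "unresolved."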